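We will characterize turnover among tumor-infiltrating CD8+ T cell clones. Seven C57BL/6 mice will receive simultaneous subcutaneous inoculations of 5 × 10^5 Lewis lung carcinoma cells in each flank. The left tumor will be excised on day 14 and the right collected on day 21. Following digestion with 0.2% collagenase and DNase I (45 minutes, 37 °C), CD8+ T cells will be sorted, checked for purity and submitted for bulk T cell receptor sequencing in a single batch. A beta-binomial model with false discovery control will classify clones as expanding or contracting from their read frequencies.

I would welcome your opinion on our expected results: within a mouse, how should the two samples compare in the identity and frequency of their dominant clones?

My first question is whether two tumors would differ even if collected together. Each starts from 500,000 cells of the same line, so their antigens should be nearly identical. Priming occurs in separate draining nodes, but the progeny enter shared blood, which mixes in under a minute, while recruitment continues for days. Both sites therefore draw on much the same clones. Local proliferation could skew a clone founded by a few cells, but severalfold site differences across many dominant clones seem unlikely. A same-day bilateral comparison would measure that background for borderline calls.

Next I consider whether cells run short. Assuming roughly 10,000 sorted cells, a 1% clone contributes 100, with about 10% sampling error, whereas a 0.01% clone contributes one and can vanish by chance however deeply I sequence. That limits conclusions about rare clones but barely affects the leaders.

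Against this noise, I set seven days of biology. Activated T cells can divide daily or faster, and a net advantage of only 0.3 doublings per day produces about a fourfold relative change. That is enough to reorder clones, but a 5% clone falling fourfold remains easily detectable.

I therefore expect the two samples to share most of their dominant clones, with positively correlated but appreciably shifted frequencies. Some day 14 leaders should contract and some smaller clones should rise, without wholesale replacement, and overlap should far exceed that between mice. I'd read large shifts in well-sampled clones mainly as relative expansion or contraction over the week following excision.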